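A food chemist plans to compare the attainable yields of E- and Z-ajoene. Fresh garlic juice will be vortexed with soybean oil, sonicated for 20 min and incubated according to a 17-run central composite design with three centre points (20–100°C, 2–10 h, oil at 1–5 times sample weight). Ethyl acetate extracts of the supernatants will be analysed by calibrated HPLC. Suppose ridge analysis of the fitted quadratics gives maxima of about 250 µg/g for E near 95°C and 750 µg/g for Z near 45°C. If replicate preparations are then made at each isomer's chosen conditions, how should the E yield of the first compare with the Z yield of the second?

Let's start with what the detector sees, presumably UV absorbance at two retention times. Allicin, vinyldithiins and other sulfides also absorb, so we could be counting a neighbour as ajoene. But E and Z can be resolved and calibrated separately, and to erase a threefold gap, roughly two thirds of the Z peak would have to be something else. If Z were absent, we would see baseline there, or a peak unlikely to match the standard in both retention and spectrum. Oil could hide some ajoene through incomplete extraction, but should hold both isomers similarly.

Next we ask whether the quadratics could mislead us. Each spends ten coefficients on 17 runs, leaving seven residual degrees of freedom, which is ordinary for this design. A fitted maximum can be optimistic, and E's lies near the hot edge, where prediction is weaker. Still, both temperatures are within the range tested, and errors of roughly 10–20% are far more plausible than E tripling or Z falling by two thirds. Even moving each 20% toward the other leaves us with 300 against 600 µg/g.

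The chemistry points the same way. Allicin in mildly warmed oil gives mainly Z-ajoene, while stronger heating favours the more stable E isomer but also promotes decomposition and competing products. We therefore shouldn't expect the whole Z yield to reappear as E at 95°C.

So we expect the replicates to land reasonably near the predictions, at roughly 250 µg/g of E and 750 µg/g of Z. The E yield of the first should be about a third of the Z yield of the second.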